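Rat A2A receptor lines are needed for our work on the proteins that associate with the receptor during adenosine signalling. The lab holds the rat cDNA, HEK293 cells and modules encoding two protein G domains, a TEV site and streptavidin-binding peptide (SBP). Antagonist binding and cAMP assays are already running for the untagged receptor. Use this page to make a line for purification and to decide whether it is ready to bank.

A line approved on antagonist binding alone could be banked as normal while responding poorly to agonist. On the tail of human A2A, this cassette spares antagonist affinity but reduces cAMP potency about twentyfold.

1. Place the protein G domains, TEV site and SBP, in that order, before the full receptor, and retain its stop codon. This keeps the bulk away from the G protein side. A short N-terminus without a signal peptide can still accept a tag.
2. Measure Kd and Bmax in about three clones, and choose untagged controls with similar expression. Surplus receptors can hide inefficient coupling.
3. Record full CGS21680 curves for cAMP, since one high dose can miss a shift. The placement is supported only for human A2A in HEK293 cells, so the rat version needs this confirmation.
4. Bank lines whose EC50(tagged)/EC50(untagged) is close to one, within clonal scatter, with comparable maxima. Both potency and response size matter.
5. Note the surface fraction, because purification also recovers immature, chaperone-bound receptor.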